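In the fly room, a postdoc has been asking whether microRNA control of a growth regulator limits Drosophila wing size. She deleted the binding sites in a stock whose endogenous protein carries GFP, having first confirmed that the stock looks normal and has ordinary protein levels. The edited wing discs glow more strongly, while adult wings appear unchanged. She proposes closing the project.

Editing only the fluorescent stock is the customary shortcut, but it can give a false negative. GFP may leave enough activity to build a normal wing while weakening the protein so that a surplus does nothing visible. Normal abundance cannot rule this out.

Before stopping, she should create the identical deletion in untagged flies and compare each mutant with its own parent. The tagged discs tell her how far expression rises, and the untagged wings tell her whether that matters. How common such masking is in flies is unknown, but similar mRNA changes with stronger untagged defects would implicate GFP.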